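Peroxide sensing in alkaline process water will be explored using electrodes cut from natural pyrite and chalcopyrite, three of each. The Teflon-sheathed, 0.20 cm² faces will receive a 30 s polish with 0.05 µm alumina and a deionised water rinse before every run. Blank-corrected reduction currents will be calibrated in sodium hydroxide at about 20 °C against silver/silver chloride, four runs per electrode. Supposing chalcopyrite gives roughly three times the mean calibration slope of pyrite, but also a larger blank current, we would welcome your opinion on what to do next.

Take chalcopyrite forward as the more sensitive material, and next compare detection limits, keeping pyrite as the benchmark. Repolishing a natural mineral could expose different inclusions each time, but a brief, fine polish removes very little, and four runs on each of three electrodes already sample that variation. Ordinary surface scatter is unlikely to produce a threefold difference in mean slope.

The larger blank is subtracted, so its variability is what counts. Estimate each detection limit as three times the blank's standard deviation divided by the slope. Chalcopyrite wins unless its blank is more than about three times as noisy. Then establish linear range, stability and spike recovery in real process water.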